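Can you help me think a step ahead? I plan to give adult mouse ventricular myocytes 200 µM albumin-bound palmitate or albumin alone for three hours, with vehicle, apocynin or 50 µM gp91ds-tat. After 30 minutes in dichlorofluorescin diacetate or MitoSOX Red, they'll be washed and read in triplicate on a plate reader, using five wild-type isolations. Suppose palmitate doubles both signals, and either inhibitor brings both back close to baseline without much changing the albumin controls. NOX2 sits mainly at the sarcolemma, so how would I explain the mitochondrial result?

The likeliest explanation is that NOX2 acts upstream and mitochondria amplify its signal, a process called ROS-induced ROS release. Superoxide made at the sarcolemma and T-tubules becomes hydrogen peroxide, which easily reaches mitochondria lying within a micrometre or so. There it can disturb electron transport directly, or act by promoting ryanodine receptor calcium leak and mitochondrial calcium loading. Blocking the trigger would then lower both signals without NOX2 having to be in mitochondria.

Apocynin alone would leave me wondering about off-target effects, because it can scavenge oxidants and interfere with probe oxidation. However, gp91ds-tat is an unrelated peptide that blocks p47phox binding to NOX2. The two would need separate side effects that happened to produce the same rescue, while sparing the albumin controls, where general quenching or toxicity should also show. That is unlikely.

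I would conclude that most of the palmitate-induced mitochondrial ROS depends on NOX2 activity. Mitochondria could still make the bulk of the oxidant, with NOX2 supplying a small initiating signal.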